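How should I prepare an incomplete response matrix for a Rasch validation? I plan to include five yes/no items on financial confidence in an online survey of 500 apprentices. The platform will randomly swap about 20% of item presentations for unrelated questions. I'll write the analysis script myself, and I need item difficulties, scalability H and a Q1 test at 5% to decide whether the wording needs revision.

Best answer: With money questions, people usually worry about embarrassed respondents keeping quiet, but your holes come from the platform's randomiser and say nothing about confidence.

The risk in "preparing" any matrix is that derived numbers get passed off as fresh information. If a fixed rule computes them from their neighbours, they carry the rule's imprint and have no chance variation of their own. A sensitive test will pick up that imprint.

For you, the tempting rule is to combine an apprentice's estimated confidence with the item's difficulty and enter whichever answer is likelier. That pushes filled answers to all "yes" above a threshold and all "no" below it. Q1's counts by score group go astray, and you end up rewriting questions that were fine.

So avoid the likeliest answer. In a design like yours it gets a true model rejected around 60% of the time, however random the holes, and fitting again won't rescue it. Leave the cells missing, estimate by marginal maximum likelihood, and compute H from pairwise tables. Expect false rejection of roughly 10%, and check Q1 on the complete cases as well.

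If some later step needs imputed values, draw "yes" at the fitted Rasch probability, which holds rejection near 5%. Restrict this to apprentices who answered at least three items, and retain the others' observed answers. Publish the difficulties from the fit without imputation, because even random draws distort their spread.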